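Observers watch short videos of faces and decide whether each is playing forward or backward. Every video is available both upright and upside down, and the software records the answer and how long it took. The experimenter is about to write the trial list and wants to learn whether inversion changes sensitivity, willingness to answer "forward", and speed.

Shuffling everything together could credit face processing with differences the trial order created. Suppose upright suggests "normal, so forward", raising z-transformed "forward" rates for both playback directions by b. Then d′ = z(H) − z(F) is unchanged, but c = −[z(H) + z(F)]/2 falls by b. Orientation switches may also slow inverted trials disproportionately. Therefore, present each orientation in its own block, give half the observers each order, and randomize direction within blocks. Expect the sensitivity advantage to remain while the other differences fade. These mechanisms are unconfirmed, so check by comparing randomly assigned designs.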